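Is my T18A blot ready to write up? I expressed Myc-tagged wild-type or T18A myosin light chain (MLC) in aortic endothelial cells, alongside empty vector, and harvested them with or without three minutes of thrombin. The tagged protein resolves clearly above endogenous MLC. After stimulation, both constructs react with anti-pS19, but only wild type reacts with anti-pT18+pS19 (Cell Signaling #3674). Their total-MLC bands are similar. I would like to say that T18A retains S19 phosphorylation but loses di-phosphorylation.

Yes, your interpretation is sound.

The construct that causes trouble with this antibody is S19A. It can still be phosphorylated at T18, and #3674 detects that form on westerns even though it holds just one phosphate. A complete panel therefore shows bands for wild type and S19A, with nothing for T18A or T18A/S19A. People get caught because the same reagent can seem fully di-phospho-specific in native lysates and immunofluorescence, so its behavior has to be known for the particular mutant and assay.

Your mutant is T18A, which cannot carry a phosphate at position 18. The misleading form cannot arise from it, and your two antibodies are giving exactly the expected result. Finish the analysis in the normal way.

1. Use the empty-vector lanes to confirm which band is endogenous, and measure only the Myc-tagged band.
2. Select exposures within the linear range and subtract nearby membrane background.
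3. Divide each phospho signal by the tagged total-MLC signal for that sample. Avoid normalizing to endogenous MLC, since overexpression can lower its abundance.
4. Compare resting and stimulated samples separately for each antibody. Intensities from different antibodies are not on a common scale.
5. Repeat with independent cultures, and show wild type beside T18A on the same membrane, so readers can see that detection worked.
6. State that T18A is phosphorylated at S19 and has no detectable di-phosphorylation.

You do not need a Phos-tag gel to support that sentence. The total-MLC band shows that the mutant is expressed, and the pS19 band shows that its remaining site is used. Just keep that remaining activity in mind when naming the construct, because T18A can still support actin bundling and should not be called phosphorylation-dead.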